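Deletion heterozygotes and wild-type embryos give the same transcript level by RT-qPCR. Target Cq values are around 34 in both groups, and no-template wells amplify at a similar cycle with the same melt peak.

The assay is reading background, so these results can't tell you whether the genotypes differ. With no-template wells at the same Cq and melt peak, the likeliest cause is contamination with amplicon or another template. Primer dimer is the other main possibility.

Run sample and no-template products on a 3% gel beside a positive control. A band of the expected size in the blank means contamination. Replace the water, primers and master mix, clean with 10% bleach, and set up with filter tips away from PCR products. A smaller band suggests dimer, so try 100-200 nM primers and a higher annealing temperature. If either persists, design a new amplicon, with a primer inside the deletion so that only the intact allele counts.

You also need more real signal. If the reference gene is late too, check RNA integrity, repeat the reverse transcription and test a tenfold dilution for inhibition. If it is normal, the target is scarce or its primers are poor, which cDNA from a stage with known high expression will distinguish. Use that stage or more input, aiming for a Cq below 30.

Repeat the comparison once efficiency is 90-110% and the no-template and no-RT wells are blank or at least five cycles later than the samples. Halving the transcript shifts Cq by only one cycle, so use four to six biological replicates and two reference genes.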